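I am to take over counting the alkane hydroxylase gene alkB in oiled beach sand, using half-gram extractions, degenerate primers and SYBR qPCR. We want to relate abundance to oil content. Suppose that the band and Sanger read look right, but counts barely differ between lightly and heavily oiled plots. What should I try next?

I would be assuming that one band from a whole community holds one thing. Species of matching size get pooled under the expected label, just as inactive heavy-chain pairs pass for proper antibody fragments on a protein gel. Unrelated amplicons could be raising all my counts and burying a real trend. Broadening the primers might worsen that.

Groundwater assA counts can be inflated despite both checks, with most sequence types unconfirmed as target. For alkB this is only a suspicion, but I should test it before calling my numbers conservative. I will collect unoiled sand from the same beach, deep-sequence products from all three oil levels, and search a general database. If few reads are alkB, I will rebuild the primers around confirmed local sequences and retest.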